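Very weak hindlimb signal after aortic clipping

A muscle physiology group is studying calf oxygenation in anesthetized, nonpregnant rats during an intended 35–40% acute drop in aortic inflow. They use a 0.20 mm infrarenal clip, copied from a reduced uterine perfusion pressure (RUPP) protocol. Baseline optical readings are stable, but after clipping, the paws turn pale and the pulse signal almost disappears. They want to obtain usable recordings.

Most people would first reposition the sensor or raise its gain, trusting that a RUPP clip lowers perfusion by about 40%. However, the weak signal is probably real. In pregnant rats, the usual 0.20–0.23 mm clips almost shut the aorta when applied, and even the 0.23 mm size cuts flow by around 85%. Neither perfusion pressure nor tissue flow measured days later tells you the immediate loss of aortic flow.

Remove the clip and resize it as follows.

1. Write the goal as a 35–40% fall in distal aortic flow within minutes of clipping. Disregard sizes established for another vessel, quantity or time.
2. Make the first trial gap about 0.43 mm, roughly double the present one. This is the change that matters most. Keep 0.38 and 0.48 mm spacers ready, because the starting value rests on older work and may not suit nonpregnant animals of your size.
3. In pilot rats, mount a transit-time flow probe beyond the clip position, below the renal arteries and above the iliac bifurcation. The optical signal cannot substitute for this measurement.
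4. Keep anesthetic depth unchanged while collecting ten minutes of flow before placement and five minutes after it.
5. Work out the percentage lost in each rat as 100 × (1 − clipped flow / baseline flow). You are on target when 60–65% of baseline remains.
6. Enlarge the gap if too little flow remains, and reduce it if too much remains. Move in fine increments, because a slight change in gap can produce a disproportionate change in flow.
7. Repeat the calibration whenever body size or clip construction changes.

If animals recover from anesthesia, examine hindlimb movement, since tight aortic clips can cause paraplegia. Measure blood pressure as well, without assuming that it will behave as it does in RUPP dams. Label recordings already made at 0.20 mm as probable severe restriction, and keep them out of the moderate group.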